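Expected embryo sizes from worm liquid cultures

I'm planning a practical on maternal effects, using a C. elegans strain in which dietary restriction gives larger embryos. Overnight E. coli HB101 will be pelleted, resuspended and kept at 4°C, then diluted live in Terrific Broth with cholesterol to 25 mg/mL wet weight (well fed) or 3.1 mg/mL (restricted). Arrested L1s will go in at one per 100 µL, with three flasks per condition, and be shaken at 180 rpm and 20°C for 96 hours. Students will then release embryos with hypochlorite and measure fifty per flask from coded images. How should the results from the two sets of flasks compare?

The two sets will probably give embryos of similar size, because the restricted flasks won't stay restricted.

Terrific Broth is a rich growth medium, and live HB101 will resume growing in it after cold storage. Going from 3.1 to 25 mg/mL takes only three doublings. At roughly two to three hours per doubling at 20°C, plus a lag, the gap should largely close within about a day, with both sets heading towards saturation at tens of mg/mL. The worms won't begin making embryos until around the third day, and ten worms per mL eat far too little to hold the bacteria back. Such dense cultures may also run short of oxygen and accumulate waste, so both sets could yield slow-growing worms and few embryos.

Instead, wash the bacteria and dilute them in S medium with cholesterol, which supports essentially no bacterial growth, and check optical density daily in a trial run. With so few worms, food should then stay near the intended levels, and students should find larger embryos from the restricted mothers.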